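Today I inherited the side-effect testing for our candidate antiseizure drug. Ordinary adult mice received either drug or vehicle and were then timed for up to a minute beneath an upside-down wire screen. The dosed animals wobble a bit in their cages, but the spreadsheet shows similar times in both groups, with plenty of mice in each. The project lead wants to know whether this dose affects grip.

I need to see how they stayed up. A weakened mouse could match vehicle times by freezing in place, using its hind feet as hooks and looping its tail around the wire. Having plenty of animals doesn't make serious weakness unlikely. I'll score those behaviors from film, then run three one-minute trials on a 3 mm rod above foam, where they must pull their hindquarters up and move along. Reaching either support is a pass. The precedent is only one mutant line, so I'll verify that practiced vehicle mice cope. Falls could also mean incoordination.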